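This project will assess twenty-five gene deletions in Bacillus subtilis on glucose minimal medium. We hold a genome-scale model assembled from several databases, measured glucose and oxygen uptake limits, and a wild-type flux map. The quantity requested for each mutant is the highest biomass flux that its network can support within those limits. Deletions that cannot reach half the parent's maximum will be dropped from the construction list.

Choice of method. Equations from different databases may be written at different scales. That matters when an objective adds up fluxes across reactions, as in MOMA or total-flux minimization. Multiplying one reaction's coefficients by θ divides its flux by θ and changes its weight in the sum. A search for the state nearest the wild type would therefore call for a distance in metabolite turnover.

Our requested quantity is the maximum of a single flux. Rescaling another reaction together with its bounds leaves the same chemical conversions possible, so that maximum cannot change. We will use ordinary flux balance analysis without any scaling correction.

Procedure.

1. We will set exchange bounds to match the medium and the measured uptake limits, keeping the same biomass equation and maintenance requirement throughout.
2. We will maximize the parent's biomass flux subject to Sv = 0 and the bounds. If the result falls clearly below the growth in the wild-type flux map, we will review the model before continuing.
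3. For each deletion, we will apply the gene-reaction rules, allowing for isoenzymes and complexes, and set both bounds of each disabled reaction to zero.
4. We will maximize biomass again, record the solver status, and restore the model before the next deletion. Infeasible cases will be listed separately as unable to grow under these constraints.
5. We will divide each mutant's optimum by the parent's and retain deletions with a ratio of at least 0.5.
6. We will repeat the calculation across the uncertainty in the uptake limits and flag any deletion that crosses the cutoff.

Reporting. The values will be presented as model ceilings, which newly built strains may not reach. Internal fluxes will not be interpreted, because several distributions can attain the same maximum. Growth curves of the retained strains will show how closely each approaches its ceiling.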